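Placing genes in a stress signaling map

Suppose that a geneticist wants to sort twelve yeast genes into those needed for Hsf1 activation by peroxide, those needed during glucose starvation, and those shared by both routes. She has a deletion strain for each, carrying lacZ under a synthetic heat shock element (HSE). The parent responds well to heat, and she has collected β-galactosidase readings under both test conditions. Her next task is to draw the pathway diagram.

A deletion can reveal a requirement only if the reporter detects the response in wild type. HSE-lacZ may report peroxide while scarcely registering starvation, so her diagram could lack an entire branch. Hsp26-GFP and Btn2-GFP can have the opposite weakness, and accepting only connections supported by both types could erase both branches. Strong heat induction excludes neither problem.

She should therefore build all three reporters, in separate strains, in every background. The evidence for these preferences is limited and differs among laboratories, so her own wild-type pilot must decide the assignments. Using cultures at OD600 0.2-0.8, she titrates peroxide into the millimolar range and compares 0.05% with 2% glucose over several hours, expecting only slight starvation induction. For each pairing, fold induction equals treated signal divided by matched mock signal.

Each stress is assigned its reproducible responders, whose Hsf1 dependence she tests by mutating their HSEs. Only then does she score deletions. A gene joins a branch when its loss removes that response while another stress still induces the same reporter.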